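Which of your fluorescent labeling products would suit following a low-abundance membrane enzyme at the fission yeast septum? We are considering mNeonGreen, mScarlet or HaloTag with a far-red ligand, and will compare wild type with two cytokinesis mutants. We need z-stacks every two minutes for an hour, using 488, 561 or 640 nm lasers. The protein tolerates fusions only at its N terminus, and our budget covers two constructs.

I don't sell products, but I'd choose mNeonGreen, which is bright, matures quickly and needs no dye loading.

1. Make the mNeonGreen fusion first, at the endogenous locus with its native promoter and a flexible linker, after any signal peptide. Check growth and septation with and without the tag in all three backgrounds, using Calcofluor, since tags can worsen or mask mutant phenotypes. For example, N-terminal GFP on the glucan synthase Bgs1 partly rescues pxl1Δ, though other fusions may differ.
2. Pilot it on a spinning disk at 488 nm, with low power, 100 to 200 ms exposures and 0.5 µm steps. Grow cells in filter-sterilized EMM to reduce background, and include an untagged control.
3. Spend the second construct on tandem mNeonGreen if the signal is dim, or HaloTag with JF646 at 640 nm if bleaching or autofluorescence dominates. Fission yeast pumps dyes out, so labeling needs optimizing.

mScarlet matures more slowly, so save 561 nm for a ring marker.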